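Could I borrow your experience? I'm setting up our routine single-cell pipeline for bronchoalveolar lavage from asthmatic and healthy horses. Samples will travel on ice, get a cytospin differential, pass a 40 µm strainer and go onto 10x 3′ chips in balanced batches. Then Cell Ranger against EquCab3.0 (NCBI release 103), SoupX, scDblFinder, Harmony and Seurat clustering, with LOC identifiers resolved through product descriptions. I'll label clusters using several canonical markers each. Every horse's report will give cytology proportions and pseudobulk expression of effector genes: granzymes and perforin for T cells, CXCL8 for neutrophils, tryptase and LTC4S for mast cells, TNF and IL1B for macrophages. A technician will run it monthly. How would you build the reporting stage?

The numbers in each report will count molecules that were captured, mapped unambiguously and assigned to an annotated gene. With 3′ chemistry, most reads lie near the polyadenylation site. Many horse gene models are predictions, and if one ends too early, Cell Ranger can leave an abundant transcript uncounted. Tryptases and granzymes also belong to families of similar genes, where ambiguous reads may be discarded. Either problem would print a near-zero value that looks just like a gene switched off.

Heavy losses of that kind would show in the first batch as an effector missing from its own cell type. Is there any other step between read and report that goes unchecked? The script must fetch the right row, and it takes symbols and product descriptions on trust.

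That is usually reasonable, and nothing in your plan predicts an exception. It took experimental data to find that, in this reference, horse tryptase apparently sits under RET, the symbol of an unrelated receptor kinase. Mast cells then seem to lack tryptase although it has been counted, and resolving LOC entries won't find it. The assignment is indirect, so it needs confirming in your files.

Before handover, rank the markers of the MS4A2-positive, FCER1A-positive cluster and align the proteins behind any surprising names, RET first, with human tryptases. Expect about 275 residues and the catalytic histidine, aspartate and serine, whereas real RET is about four times as long. If it matches, have the script report that row as "tryptase (annotated as RET)", without separating TPSAB1 from TPSB2. The technician can then render cytology and counts per million for each horse, withholding values for unresolved genes or populations below roughly 30 cells.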